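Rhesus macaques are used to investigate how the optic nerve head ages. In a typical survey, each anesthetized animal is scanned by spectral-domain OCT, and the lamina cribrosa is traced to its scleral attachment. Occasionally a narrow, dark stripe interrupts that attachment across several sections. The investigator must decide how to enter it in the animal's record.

These images form when returning light interferes with a reference beam, so only the matching polarization registers. Birefringent sclera changes polarization and can darken an intact attachment, even across sections and en face. Rescan with two balanced, orthogonal detection channels. Locate the stripe in |E1 + E2|², where E1 and E2 are the complex channel signals, then inspect that slice in |E1|² + |E2|². Filling indicates artifact, while unshadowed persistence supports disinsertion. Without this test, record a suspected defect with birefringence artifact not excluded. How often macaques show the artifact is uncertain.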